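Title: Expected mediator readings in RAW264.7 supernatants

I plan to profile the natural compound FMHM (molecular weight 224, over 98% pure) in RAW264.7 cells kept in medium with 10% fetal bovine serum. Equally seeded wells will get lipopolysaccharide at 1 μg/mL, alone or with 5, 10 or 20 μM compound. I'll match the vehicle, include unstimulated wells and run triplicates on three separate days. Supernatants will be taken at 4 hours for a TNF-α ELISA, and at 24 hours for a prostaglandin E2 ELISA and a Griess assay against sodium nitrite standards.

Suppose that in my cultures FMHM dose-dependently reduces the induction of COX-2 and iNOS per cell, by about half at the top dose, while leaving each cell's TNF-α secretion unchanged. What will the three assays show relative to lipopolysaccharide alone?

Let's follow the enzymes to their products. COX-2 supplies most of the induced prostaglandin E2, and iNOS makes the nitric oxide that we read as nitrite. Neither is needed for early TNF-α release.

Could we simply lose cells? We would need to lose about half to mimic this effect, or substantial numbers to exaggerate it much. Unchanged TNF-α secretion per cell argues against acute injury, and nothing here suggests heavy later losses. A viability reading at 24 hours would cover that interval.

Next we check what else touches the samples. Serum may bind FMHM, but the stated suppression already includes that. Matched vehicle covers the solvent, and we can handle phenol red and serum background by making standards in complete medium. FMHM would have to consume several micromolar nitrite or disrupt Griess reagents present in vast excess, which is unlikely at 20 μM. We also have no reason to expect cross-reaction with either ELISA.

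So we expect TNF-α at 4 hours to match lipopolysaccharide alone, while prostaglandin E2 and nitrite at 24 hours fall with dose. At 20 μM, both should be roughly half the stimulated level and still above unstimulated wells, although substrate supply means that neither need track its enzyme exactly.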